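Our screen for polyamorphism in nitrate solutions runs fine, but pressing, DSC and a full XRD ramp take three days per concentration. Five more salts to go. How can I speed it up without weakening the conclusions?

Keep the full XRD ramp for about two concentrations per salt, and screen the rest with the compression curve, DSC including a rescan, and one cold diffraction pattern. The ramp is probably your slowest step, and much of it repeats what DSC tells you.

1. Test the shortcut on your existing data first. If those three measurements alone would have given the same assignments, you have a justification for the paper.
2. Begin each salt with three concentrations: dilute, near the boundary you've already found, and concentrated. Then bisect the interval where the signature disappears. Compare salts by water molecules per ion, expecting more highly charged cations to shift the boundary.
3. Run DSC before diffraction and let it choose your temperatures. Away from the boundary, patterns at base temperature, either side of each event and after crystallization usually suffice. Keep to the angular range covering the main halo and the strongest ice and hydrate peaks.
4. Overlap the instruments. Press several pellets in succession, store them under liquid nitrogen, and measure one batch while pressing the next. Run ramps overnight if the nitrogen supply allows it safely.
5. Split every pellet into DSC, XRD and reserve portions, so an ambiguous result doesn't cost another pressing.

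Leave the compression rate, existing annealing and DSC heating rate unchanged, because transition positions depend on them and you'd lose comparability with your finished series.

Choose the signature carefully, since a merely relaxing glass can also give a compression step, exotherm and large halo shift. Heat pressure-annealed material just past the exotherm, anneal near 128 K for 30 minutes, cool and rescan. A separate, lower glass transition in the first scan supports polyamorphism. The same large transition in both, like your concentrated sample's, suggests relaxation, but the rescan alone can't decide. This test may not hold for every salt or preparation, so check it against your nitrate ramps.

For each salt, run full ramps on the last positive and the first apparent negative, with 2 K steps through the change, and repeat both with independent pellets. Look for a jump with coexisting halos, and rule out crystallization by checking for new Bragg peaks. A flat DSC trace can hide a gradual change. Give any sample where the methods disagree the full treatment.

If pressing turns out to be the bottleneck, a second cell that warms and dries while the first is working will help more. If time is still short, drop intermediate concentrations before dropping replicates.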